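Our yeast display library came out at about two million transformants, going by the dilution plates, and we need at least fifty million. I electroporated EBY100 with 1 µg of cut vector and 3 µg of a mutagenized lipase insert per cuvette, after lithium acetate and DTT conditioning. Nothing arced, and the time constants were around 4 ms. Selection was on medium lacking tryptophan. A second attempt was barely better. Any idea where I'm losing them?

My best bet is too little DNA, possibly compounded by poor recombination, since your pulse sounds fine. The standard Benatuil protocol uses about 4 µg vector and 12 µg insert per 400 µL of cells, at 2.5 kV in a 2 mm cuvette. Check that both insert ends overlap the cut vector by 40 to 50 bp.

Next, suspect the cells. Harvest at an OD600 near 1.6, keep them cold after conditioning, and recover immediately in 1:1 YPD and 1 M sorbitol for an hour at 30°C.

Run intact plasmid, cut vector alone, and vector plus insert side by side. Poor intact plasmid counts implicate the cells, while little gain from adding insert points to bad overlaps, UV-damaged DNA or incomplete digestion.

Even at five million per cuvette, pooling ten reaches your target.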